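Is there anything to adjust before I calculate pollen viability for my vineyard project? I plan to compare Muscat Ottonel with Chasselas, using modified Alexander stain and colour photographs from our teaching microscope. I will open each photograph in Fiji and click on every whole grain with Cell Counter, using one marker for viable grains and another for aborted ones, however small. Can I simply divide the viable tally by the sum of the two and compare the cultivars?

Yes, that calculation is right for the way you are counting.

There is a known problem with this stain in grapevine, but it arises when software counts particles in separate colour channels. Small fuchsin-stained blobs can lie beside viable grains, commonly in Muscat Ottonel. They show in the green channel, used for viable grains, and not in the red, used for the total. If a low size cutoff lets them through, calculated viability rises. People using that approach should set a minimum area for each channel and check it against hand counts.

You are identifying each whole grain by eye, and Fiji is only keeping the tally. A loose blob gets no click, so it enters neither your numerator nor your denominator. That holds whatever the blobs are made of.

Go about it in the usual way:

1. Collect flowers at the same stage from several vines of each cultivar, and stain them alike.
2. Choose fields along a fixed path across the slide, so that you do not favour attractive patches.
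3. Code the filenames so that you score without knowing the cultivar.
4. Mark whole grains with magenta contents as viable, and empty blue-green grains as aborted. Include the small shrivelled ones, since omitting them would overstate viability.
5. Use a consistent rule for grains on the image border, such as counting those on the top and left edges only.
6. Score a few hundred grains per sample and calculate 100 × viable ÷ (viable + aborted).
7. Compare cultivars using vines as the replicates, since photographs of one slide are not independent samples.

Save the marker files so that you can revisit your calls, and report the percentages without any size filter or blob correction.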